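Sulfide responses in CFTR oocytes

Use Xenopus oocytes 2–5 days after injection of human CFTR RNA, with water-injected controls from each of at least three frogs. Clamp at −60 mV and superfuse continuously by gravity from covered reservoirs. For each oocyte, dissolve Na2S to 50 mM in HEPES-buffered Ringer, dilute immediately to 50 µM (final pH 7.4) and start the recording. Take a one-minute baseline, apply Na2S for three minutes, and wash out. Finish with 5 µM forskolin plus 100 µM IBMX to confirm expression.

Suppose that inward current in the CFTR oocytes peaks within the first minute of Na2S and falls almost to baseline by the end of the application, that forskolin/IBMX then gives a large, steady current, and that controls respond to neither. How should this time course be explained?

The first thing I'd consider is whether the sulfide disappears, since H2S escapes from solution and oxidises. To explain this decline, though, most of it would have to vanish within about two minutes. You make it fresh for each oocyte, cover the reservoir and continuously replace the bath, so losses should be modest. Loss in the tubing would mainly lower the delivered concentration by a steady amount.

Could the oocyte be deteriorating, or its chloride gradient running down? Either would have to nearly abolish the current, yet forskolin/IBMX afterwards gives a large, sustained response. An endogenous calcium-activated chloride current could also be transient, but it should appear in your water-injected controls.

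I'd therefore read this as genuinely transient activation of CFTR, with the oocyte's response adapting while sulfide is still present. The likeliest explanation is a brief rise in cAMP/PKA signalling that phosphodiesterases and phosphatases then overtake, leaving the channels available for stronger stimulation. The trace alone doesn't identify that mechanism or exclude a slower, reversible inhibition by sulfide. To pursue it, test whether a low dose of IBMX prolongs the response and whether PKA inhibition prevents it.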